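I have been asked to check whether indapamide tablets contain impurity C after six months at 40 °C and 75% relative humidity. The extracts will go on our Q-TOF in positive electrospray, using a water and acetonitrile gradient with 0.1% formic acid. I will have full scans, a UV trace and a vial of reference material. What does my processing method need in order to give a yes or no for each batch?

My instinct is to enter the calculated [M+H]⁺, 149.1073, but that alone could clear a batch wrongly. Under these conditions, impurity C may put most of its signal at 147.0917. I need both traces, extracted separately at ±0.003 Da.

I'll dissolve the reference on the day, inject it in full scan at low collision energy, and lay both traces over the UV. If both follow the main UV peak, I'll try 147.0917 first and keep whichever has the better reproducible signal-to-noise ratio in spiked tablet extract. If 147.0917 is missing or elutes elsewhere, I'll measure 149.1073. If it is the only ion, my reference might have oxidised, so I'll verify it by NMR or against a new lot before using that mass.

The tablets could also contain the aminoindole degradant, whose protonated form is exactly 147.0917 too. If we have some, I'll confirm that it separates. I'll then extract both masses for every batch and answer yes only where the peak has the reference's retention time.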